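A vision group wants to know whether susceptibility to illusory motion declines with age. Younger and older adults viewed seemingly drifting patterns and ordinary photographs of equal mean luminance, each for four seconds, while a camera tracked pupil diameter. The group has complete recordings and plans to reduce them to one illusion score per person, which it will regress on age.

Write baseline-corrected diameter as d(t) = L(t) + C(t), a shared light response plus a category response. Subtracting conditions cancels whatever is shared, so removing L requires no waiting. C can emerge around 350-500 ms, and for illusions can include a brief constriction. Averaging only after recovery therefore loses that signal before age enters the regression. Instead, average the difference over all four seconds, and fit its slope over roughly 400-650 ms. These timings are tentative, so check both age groups. Because C also contains contrast effects, subtract responses to matched, motionless-looking patterns before interpreting it as susceptibility.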